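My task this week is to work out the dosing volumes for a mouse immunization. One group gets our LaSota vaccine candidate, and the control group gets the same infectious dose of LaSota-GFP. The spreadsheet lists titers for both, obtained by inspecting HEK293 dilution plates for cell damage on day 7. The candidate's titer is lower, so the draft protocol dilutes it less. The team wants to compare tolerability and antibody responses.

The doses will match only if infection was equally visible for both viruses. On HEK293, the reporter can be easy to score while a vaccine construct merely rounds a cell here and there. If our candidate was undercounted threefold, those mice would get three times the intended dose, and we might blame the insert for the consequences.

I will retitrate both stocks on adherent Vero in serum-free VP-SFM with glutamine before fixing any volumes. That means plating 15,000 cells per well, then changing the next day to 100 µL of virus dilution with 1 µg/mL TPCK-trypsin. After four and seven days at 37°C, I will score aggregation and monolayer disruption against trypsin-treated mocks. Each construct needs its own positive control. Dose volume will then be the target TCID50 divided by the new TCID50/mL.

I cannot simply apply a correction factor, because the gap depends on construct and medium, and the evidence is sparse. Triplicate plates alongside HEK293 will show our own gap. I also need a separate assay to confirm antigen expression.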